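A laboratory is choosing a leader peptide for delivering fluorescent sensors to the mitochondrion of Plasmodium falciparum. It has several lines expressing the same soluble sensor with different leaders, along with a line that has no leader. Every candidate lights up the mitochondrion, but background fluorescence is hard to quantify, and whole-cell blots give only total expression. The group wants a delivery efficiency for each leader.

Let f be the fraction of sensor delivered, leaving 1 − f in the cytosol. KAE609 inhibits PfATP4, causing cholesterol to accumulate in the parasite plasma membrane so that saponin can open it. If mitochondria stay sealed and a fraction u of the cytosolic sensor fails to escape, pellet retention is

R = f + (1 − f)u.

Thus R measures delivery only when u is near zero. If u were one half, a leader that delivered nothing would appear 50% efficient.

Growth EC50 appears nowhere in this equation, so a multiple of it guarantees nothing. Aldolase retention, a, cannot rescue the estimate either. The correction (R − a)/(1 − a) assumes u = a, yet proteins escape differently. At 100 nM, a can be zero while u is substantial. At 1 µM, a lingering protein can clear while mitochondrial signal persists. The procedure follows from the need to minimize u.

1. Synchronize every line to 30–34 h in normal-sodium medium, since rings and low-sodium-adapted parasites may stay sealed.
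2. Verify that the saponin lot releases aldolase with drug but not with vehicle.
3. Expose aliquots of about ten million infected cells to vehicle, 100 nM or 1 µM KAE609 for 2 h.
4. Bring each to 0.05% saponin with the drug present, wash twice in PBS and dissolve in 2% SDS.
5. Blot equal parasite equivalents for sensor, aldolase, the membrane protein EXP2 and a soluble matrix marker, which tests mitochondrial integrity. If aldolase survives, examine stage and saponin before increasing the dose.
6. Compute R = (sensor/EXP2 at 1 µM)/(sensor/EXP2 with vehicle).

For the leaderless line, f = 0, so R measures u directly and must fall to background. This check matters because support for 1 µM comes from isoforms of a single enzyme. If R is still declining between doses, extend the series until it levels off, and only then rank the leaders.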